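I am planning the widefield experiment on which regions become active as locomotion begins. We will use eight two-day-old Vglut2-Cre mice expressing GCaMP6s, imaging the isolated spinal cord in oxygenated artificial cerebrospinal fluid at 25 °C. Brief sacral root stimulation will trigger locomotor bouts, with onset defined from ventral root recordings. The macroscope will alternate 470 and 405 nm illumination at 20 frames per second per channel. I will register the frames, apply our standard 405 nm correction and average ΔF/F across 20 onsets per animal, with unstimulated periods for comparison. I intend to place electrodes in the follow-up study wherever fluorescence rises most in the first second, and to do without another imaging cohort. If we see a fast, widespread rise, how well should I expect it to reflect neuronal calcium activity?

An isolated cord has no circulation, so the blood volume and oxygenation changes that trouble widefield imaging in living animals cannot produce your rise. There is also no attached muscle to move it, assuming a clean dissection. Flavoprotein fluorescence and activity-related changes in scattering remain, and the 405 nm channel will not necessarily cancel them, but I would expect both to be smaller and slower than a good GCaMP6s response. I am fairly confident that a large, fast rise would mostly reflect neuronal calcium.

I am much less sure whose calcium it would be. Vglut2-Cre labels many primary sensory neurons as well as spinal excitatory interneurons, so unless your expression method excludes them, the afferents you stimulate will carry the indicator. Their branches run across several segments and drive dorsal horn cells that are also labeled. The camera adds all of these to the locomotor neurons, and scattering favors whatever lies nearest the imaged surface. Superficial axons and sensory relay cells could therefore outshine deeper cells that actually start the rhythm. A ventral view would reduce that contribution, although it could give more weight to any labeled motoneurons.

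Timing is unlikely to separate these sources, because GCaMP6s decays slowly, especially at 25 °C, and the stimulus response will carry into the first second of the bout. Averaging 20 onsets strengthens that response along with the one you want. Your unstimulated periods lack both the sensory volley and locomotion, so they cannot tell you which caused the rise. The risk is that you place electrodes in a region that responds well to sacral stimulation whether or not stepping follows.

I would keep the preparation and imaging, and add one comparison within these same eight cords. Interleave trials at a fixed stimulus strength near locomotor threshold, so that identical trains sometimes start a bout and sometimes fail. Align both kinds to the stimulus, and place your electrodes where the early rise in successful trials most consistently exceeds that in failures. That should remove much of the shared sensory response and give you defensible targets without another cohort.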